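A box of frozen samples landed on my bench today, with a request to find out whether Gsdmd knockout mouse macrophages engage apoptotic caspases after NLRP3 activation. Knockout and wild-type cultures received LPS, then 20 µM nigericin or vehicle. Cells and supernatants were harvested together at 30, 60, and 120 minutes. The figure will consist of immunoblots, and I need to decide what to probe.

The standard move is to blot for cleaved caspase-3 and caspase-8 and compare genotypes over time. Is there any reason to do otherwise?

Nigericin causes trouble when these knockouts are classified by appearance. It can swell them, probably osmotically, so they pass for necrotic despite active apoptotic caspases. For microscopy, I would choose 5 mM ATP and time the caspase-3/7 reporter against membrane leakage, since pyroptotic cells also become reporter-positive. Accounts of that swelling differ across labs, so I would test it before any imaging project.

But this figure measures protein cleavage. Nobody is scoring shape, and a cleaved caspase runs at the same position whether its cell swelled or shrank. These samples suit the question.

I'll load equal culture equivalents, put both genotypes and their vehicle controls on the same gel, and probe for full-length and cleaved caspase-3 and caspase-8. GSDMD and a loading control will complete the panel. Caspase-7 would discriminate poorly because pyroptotic cells cleave it too. Strong, stimulus-dependent cleavage of caspases 3 and 8 in the knockouts would answer yes.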